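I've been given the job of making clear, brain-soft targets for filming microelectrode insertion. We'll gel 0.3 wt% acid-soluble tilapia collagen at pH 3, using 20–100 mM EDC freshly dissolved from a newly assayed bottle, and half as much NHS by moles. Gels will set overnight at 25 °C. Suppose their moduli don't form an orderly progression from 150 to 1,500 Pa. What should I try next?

Most people would suspect spent EDC, but the assay and fresh solutions make that unlikely.

I notice that the whole series changes the amount of a mixture while leaving its composition untouched. If the composition is what makes a response irregular, repeats and finer dose steps simply inherit the trouble.

The untouched quantity here is NHS:EDC, at 0.5. In this collagen, stiffness behaves regularly at ratios up to 0.1 and departs from linearity at 0.5 and 1. That's an empirical fact with no known cause, and it doesn't tell me which targets would be too soft or too stiff. I could waste weeks adjusting EDC, then wrongly abandon the material as untunable.

My next move, and really the better first one, is to set the ratio at 0.1. I'll cast 22, 50 and 100 mM EDC with 2.2, 5 and 10 mM NHS, mixing on ice with the same salt in each and no neutralizing buffer. Rheometry at 37 °C after 24 hours should show about 145, 780 and 1,490 Pa, subject to our lot. I won't extend down to 10 mM, which barely gels, or up to 150–200 mM, where stiffness flattens near 1,650 Pa. Any extra targets will come from interpolating between adjacent calibration points.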